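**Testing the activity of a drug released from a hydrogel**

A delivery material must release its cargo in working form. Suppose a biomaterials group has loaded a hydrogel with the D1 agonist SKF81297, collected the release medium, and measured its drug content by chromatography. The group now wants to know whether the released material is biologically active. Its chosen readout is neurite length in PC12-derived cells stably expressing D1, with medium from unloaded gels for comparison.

Maintain the cells with a receptor antagonist, then remove it and test the gel samples in the presence of reserpine. PC12-derived cells store and release dopamine, which appears to activate the introduced receptor. The resulting outgrowth persists after stable selection. In ordinary culture, blank and loaded gels may therefore look alike, and an active formulation could be rejected.

1. Propagate the cells on collagen I in RPMI containing 10% horse serum, 5% fetal bovine serum, glutamine and 10 µM haloperidol, ideally from transduction onward. Haloperidol favors D2 but also blocks D1 at this dose.
2. Seed the assay plates in the same medium.
3. Wash thoroughly the following day. Residual haloperidol would make the released drug seem less potent.
4. Supply 10 µM reserpine to blank and test wells, and maintain it to the end. By blocking vesicular uptake, it depletes the dopamine that would otherwise restart outgrowth.
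5. Add equal volumes of loaded-gel or blank-gel medium. Give additional reserpine wells fresh 10 µM SKF81297, which should restore outgrowth within 48 hours and show that a low baseline is not merely toxicity.
6. Measure neurite length per cell at 48–72 hours. The response equals outgrowth with reserpine and loaded-gel medium minus outgrowth with reserpine and blank-gel medium.

Validate the line alongside the samples. Untreated D1 cells should bear clearly more neurites than parental cells, and either reserpine or SCH-23390 alone at 10 µM should suppress the excess. Suppression by SCH-23390 only suggests incomplete depletion or constitutive activity. Restored outgrowth should be sensitive to the MEK inhibitor U0126 at 10 µM, but not to the PKA inhibitor H89 at 30 µM.

These conditions derive from one line at single doses, and dopamine's role is inferred from pharmacology. Use a pilot to choose the wash count and any reserpine pretreatment.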